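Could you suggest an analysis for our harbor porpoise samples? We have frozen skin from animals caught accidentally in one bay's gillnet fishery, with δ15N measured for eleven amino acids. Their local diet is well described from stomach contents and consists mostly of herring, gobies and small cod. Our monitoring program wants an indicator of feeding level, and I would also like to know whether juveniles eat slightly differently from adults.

In cetaceans, glutamic acid tends to pull away from phenylalanine too slowly for the standard equation, so trophic positions come out low. Substitute proline, using TP = 1 + (Pro − Phe − 3.1)/4.5. Although credible for Norwegian killer whale skin, this has a mixed record across labs and can misrank species. Adopt it only if your porpoise values approach one plus the diet-weighted TP of their prey. Then restrict comparisons to skin from this population. Explore the age question by clustering profiles of several amino acids, because threonine is no dependable substitute.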